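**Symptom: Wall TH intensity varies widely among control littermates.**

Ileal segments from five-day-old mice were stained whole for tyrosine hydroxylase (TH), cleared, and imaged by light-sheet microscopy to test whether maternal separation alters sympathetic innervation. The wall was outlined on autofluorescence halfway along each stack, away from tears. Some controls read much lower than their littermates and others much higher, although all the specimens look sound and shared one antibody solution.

**Likely causes.** Low readings may come from wall that has shed its outer muscle and the richly innervated myenteric plexus. Exposed submucosa then passes for the outer surface, so the damage can escape the eye and barely show in micrographs. It reduces total signal and fiber length, and probably the mean. High readings may come from bright mesenteric axon bundles, which are easily enclosed when outlining with TH switched off.

**Remedy.** Redo every specimen with group labels concealed.

1. Build 3D surfaces of the entire segment from autofluorescence and TH, using Imaris Surfaces or an equivalent.
2. Turn the model to see every side, looking for ledges or patches where muscle stops. This is the essential check, and it is easier with the layers colored separately.
3. Display TH and verify both the myenteric and submucosal plexuses, opening slices wherever you are unsure. Keep dim areas whose layers are intact, since the dimness may be biological.
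4. Retain only complete wall. Discard a segment if it has none.
5. Remove bundles that you can follow in from outside, including those lying flat against the wall. Avoid a brightness cutoff, which could also erase plexus.
6. Remove lumen and mucosa, where contents and dopaminergic cells can contribute nonsympathetic signal.
7. Apply the mask to the original TH channel and divide summed intensity by mask volume.

**Verification.** Review each mask in 3D and compare the fraction excluded between groups. These exclusions rest on anatomy and limited neonatal examples, and neither bias has been quantified. Measure with and without trimming, and see whether slightly different boundaries alter your conclusion.

**If scatter persists.** Check sampling position, because ileum can be about twice as bright as duodenum, and confirm that all specimens were processed together. TH content per axon also varies, so measure fiber length within the same mask before reporting a change in fiber density.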